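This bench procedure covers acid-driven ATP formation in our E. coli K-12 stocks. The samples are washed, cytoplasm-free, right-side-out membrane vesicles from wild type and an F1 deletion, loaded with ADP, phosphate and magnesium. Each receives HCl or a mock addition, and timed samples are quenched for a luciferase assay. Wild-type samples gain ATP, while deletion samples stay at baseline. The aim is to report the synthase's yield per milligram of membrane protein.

The standard analysis subtracts the F1 deletion, which can mislead with starved whole cells because the mutant may have lost substrate-level ATP production as well. Such cells call for both F1 and FO deletions, each checked with glucose. These vesicles have no cytoplasm and hence no working glycolysis to lose, so use the standard subtraction without a glucose test.

1. Prepare ATP standards in the quenched, neutralized sample buffer, because acid and salts alter luciferase output.
2. Divide each ATP amount by the membrane protein in the sample, so that unequal loading does not look like a difference in activity.
3. Subtract the time-zero value from each trace, then subtract the corresponding mock change. This removes ATP carried in with the ADP and any handling effects.
4. Subtract the corrected deletion trace from the corrected wild-type trace. The difference is the synthase-dependent yield.
5. Repeat with independent vesicle batches, since sealing and loading vary.
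6. State the pH step and sampling time with the result. It describes synthesis under an imposed gradient and does not establish oxidative phosphorylation during growth.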